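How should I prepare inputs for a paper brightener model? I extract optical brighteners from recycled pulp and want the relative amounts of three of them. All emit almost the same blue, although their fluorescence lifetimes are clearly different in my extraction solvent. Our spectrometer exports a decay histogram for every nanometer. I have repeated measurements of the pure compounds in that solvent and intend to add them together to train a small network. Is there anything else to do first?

**Best answer:** Each histogram arises from all three brighteners emitting after a laser pulse. Their spectra and amounts set its height, while their lifetimes and relative contributions set its shape. Heights are the easier cue, and they survive if you divide the whole array by one number. Unfortunately, real extracts seldom match summed spectra exactly. With such similar blues, the network can mistake a tiny mismatch for a large change in composition.

So take the heights away. Subtract background, start the histograms at their peaks, and express the standards per unit concentration at equal exposure. Build weighted sums spanning all compositions first. Next, discard the faint wavelengths where repeat lifetime fits disagree, using the same selection throughout, or you will inflate noise. Then divide every surviving histogram by its own peak so it begins near 1. Flatten the result, and process extracts identically.

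Support for this is still narrow, so pipette some known blends and try both scalings. Held-out sums share the training set's assumptions and can look excellent even when real predictions lose an entire brightener.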